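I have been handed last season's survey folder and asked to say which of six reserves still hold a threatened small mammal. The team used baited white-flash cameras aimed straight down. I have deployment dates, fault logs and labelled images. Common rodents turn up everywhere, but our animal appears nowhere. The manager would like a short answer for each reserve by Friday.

My first instinct is to trust all those rodent pictures, but they only tell me the equipment ran. Would my animal have walked under it? Resident Julia Creek dunnarts can register on such cameras at about a tenth of their nightly box-trap rate, although cameras suit other dunnarts. So I cannot borrow a relative's rate either.

I need records of this species, with this setup, on occupied ground. Other groups have had mixed results, which is another reason to check. Failing existing records, I will alternate cameras and box traps on occupied grids, removing camera bait during trapping.

For each method, p is independent detections divided by working trap-nights, with ten-minute gaps separating camera events. The logs give me each reserve's working nights, n, and its detection chance is P = 1 − (1 − p)^n. I will repeat that with Poisson limits on the count, remembering that sparse or patchy populations make P optimistic.

Wherever P is low or still unknown on Friday, I will answer "inconclusive" and propose resurveying with whichever method proves better.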